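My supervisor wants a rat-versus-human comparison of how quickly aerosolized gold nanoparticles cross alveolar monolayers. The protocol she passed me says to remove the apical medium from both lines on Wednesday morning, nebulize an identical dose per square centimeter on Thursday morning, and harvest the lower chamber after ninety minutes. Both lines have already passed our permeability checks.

That day in air lets each line build its own surface liquid, possibly severalfold different in depth. Deeper liquid dilutes particles and extends their path, which could resemble sluggish transport at ninety minutes.

On Thursday, before dosing, I'll pipette the liquid from unrinsed spares, calculate micrometers as 10 × µL / cm², and add the nebulized depth. Native layers below about 10 µm need confocal imaging. I'll assay apical rinses, cells and basal medium separately, early and again on Friday. Since the effect is unproven, I'll retest any lag at matched depths with barriers rechecked.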